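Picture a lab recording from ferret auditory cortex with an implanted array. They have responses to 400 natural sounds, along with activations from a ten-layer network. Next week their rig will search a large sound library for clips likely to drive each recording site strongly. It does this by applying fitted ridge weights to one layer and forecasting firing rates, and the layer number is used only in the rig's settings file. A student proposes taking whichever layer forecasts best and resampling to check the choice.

Should we let the student go ahead? Think about when that plan gets people into trouble. They find a stable winner and announce that this piece of cortex matches that stage of the network. But regression is free to turn down units the brain has no use for. Representational similarity analysis compares patterns without that freedom, and it can prefer quite another layer. Resampling never exposes the difference, because it keeps asking the same question. For that sort of announcement, you would run both and keep what they share.

Now look at where this layer number goes. It goes into a rig that makes ridge forecasts. The freedom to turn down unhelpful units will be there next week, exactly as it is during testing. The score measures the very job we want done, so the student is right.

Here is how to do it. First, put aside eighty sounds, including all their repeats. Second, average each unit's activation over time, and calculate each site's mean firing rate for each sound. Third, use cross-validation on the other 320 sounds to fit ridge models from every layer, doing any scaling and penalty tuning within the training folds. Fourth, pick the layer with the best validation performance across sites.

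Fifth, resample the sounds and their validation predictions to see how often that layer stays on top. If two layers keep trading places, either will serve, and you may as well take the cheaper one to compute. Sixth, refit on all 320 and test once on the eighty you saved. Compare against a spectrotemporal filterbank, since the network should earn its place by predicting better than a standard model.

If it does, load the weights, enter the layer number, and start the search. One metric has answered everything this lab asked.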